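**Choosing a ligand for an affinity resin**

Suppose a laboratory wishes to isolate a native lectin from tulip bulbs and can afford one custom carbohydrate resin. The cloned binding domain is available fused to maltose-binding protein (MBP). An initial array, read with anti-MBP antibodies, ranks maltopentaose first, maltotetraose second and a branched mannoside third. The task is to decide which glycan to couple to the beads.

Most workers would first rescreen in 10 mM maltose to occupy the tag, then order the brightest survivor. They could end up buying a resin for MBP. Immobilized maltodextrins hold the tag more tightly than maltose does, probably helped by multivalent contact, so their signals can outlast this block.

Base the purchase on a screen in maltotriose. Its Kd is about 0.16 µM, against 1 µM for maltose, giving roughly sixfold stronger competition.

1. Equilibrate the fusion for 15 minutes with 10 mM maltotriose.
2. Maintain that concentration during array binding and any separate antibody incubation.
3. Supplement all washes with 1 mM maltotriose.
4. Process free MBP at matching molarity, both blocked and unblocked. Support for the recipe is only qualitative, so verify that blocking erases even the longest maltodextrins and that the antibody recognizes sugar-loaded MBP.

Rank only glycans that bind in all replicates and are blank with blocked MBP. If the mannoside now leads, it is the defensible choice. A maltodextrin resin would need evidence from an MBP-free construct, since the competitor can also conceal real α-glucan recognition.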